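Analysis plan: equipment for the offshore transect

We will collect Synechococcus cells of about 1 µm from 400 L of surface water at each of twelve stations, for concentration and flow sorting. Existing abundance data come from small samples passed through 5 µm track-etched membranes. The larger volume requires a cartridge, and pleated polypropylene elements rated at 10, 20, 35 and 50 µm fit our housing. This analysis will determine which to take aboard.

Selection will rest on measured cell recovery, with 35 µm as the lead candidate because it can perform about as well as the membrane. Cell diameter would suggest 10 or 20 µm, but fibrous media retain cells well below their rating. Even at 20 µm, and despite pleating, roughly a third may be lost.

Culture diluted in seawater medium will pass through the full system at shipboard flow, in triplicate for the candidate and the membrane. Flow cytometry will provide input and output concentrations. For each run, recovery will equal (output concentration × output volume) / (input concentration × input volume).

The deciding quantity will be mean cartridge recovery divided by mean membrane recovery, which allows for concentrator losses. A ratio near one qualifies the cartridge. A clearly lower ratio moves testing to 50 µm.

The 35 µm starting point is not well established across products, and clogging may change retention. Bulk purchase will therefore await confirmation with 400 L of natural seawater. Sorting will remove the additional plankton admitted.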